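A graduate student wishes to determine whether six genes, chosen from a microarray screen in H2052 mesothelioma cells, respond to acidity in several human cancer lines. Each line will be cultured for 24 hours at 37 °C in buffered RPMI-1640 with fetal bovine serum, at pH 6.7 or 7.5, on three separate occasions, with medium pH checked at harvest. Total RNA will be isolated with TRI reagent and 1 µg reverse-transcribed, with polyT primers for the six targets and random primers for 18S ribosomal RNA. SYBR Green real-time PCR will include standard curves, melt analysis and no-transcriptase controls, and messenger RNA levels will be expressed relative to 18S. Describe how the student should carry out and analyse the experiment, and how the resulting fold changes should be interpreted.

If I imagine wrong fold changes despite clean controls, I first suspect the separate reverse transcriptions, since random-primed 18S cannot report a poor polyT reaction. A false twofold response would need a twofold efficiency bias that repeatedly follows pH. With equal amounts of clean RNA processed together, I expect mostly scatter. All six genes shifting alike would prompt me to check a polyT-primed reference transcript.

Could acidity change 18S itself? It may slow ribosome production, but ribosomes last for days and ribosomal RNA makes up most of each microgram. Its share of that input should barely move in 24 hours, so this is unlikely to create or hide a substantial response. Raw 18S Cq values will provide a check.

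I would therefore proceed as planned, seeding matched subconfluent cultures, pre-equilibrating the media, and recording pH and viability at harvest. I would check RNA integrity, treat with DNase and reverse-transcribe paired samples together, diluting the 18S cDNA enough to fall within its standard curve. After confirming single melt peaks, efficiencies near 90–110% and negligible no-transcriptase signal, I would divide each target quantity by 18S, then divide the pH 6.7 value by its paired pH 7.5 value. I would analyse log ratios from the three occasions and report geometric means with confidence intervals for each line.

A reproducible ratio above or below one means acidity raises or lowers that message's abundance in that line, through transcription or stability. Agreement across lines supports a shared response, while H2052 results alone validate the screen.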